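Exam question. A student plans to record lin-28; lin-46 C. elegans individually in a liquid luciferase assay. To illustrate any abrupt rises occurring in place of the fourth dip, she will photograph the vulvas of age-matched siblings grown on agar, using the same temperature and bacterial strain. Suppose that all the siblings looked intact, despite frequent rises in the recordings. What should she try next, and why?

Model answer. She is explaining a measurement on one set of individuals by inspecting another set, raised differently, and at only one site in the body. A negative finding from such a search says little. The abnormality may need the original conditions, or may lie in an organ that nobody examined.

Both limits apply here. Her siblings never experienced liquid culture, and she chose the vulva because bursting is known to increase luminescence. More photographs would not help. She might dismiss the rises as instrument noise, or decide that the worms burst only in wells, and either way would lose a molt from her count.

In this genotype, a steep rise that takes the place of a dip can mark failure to shed the pharyngeal cuticle, a defect that agar-grown animals do not display. How it increases the light has not been established.

She should repeat the assay, stop after the rises, and retrieve the recorded worms, keeping each paired with its trace. Double mutants with normal traces provide the comparison. Using DIC, she should inspect heads for old cuticle attached through the mouth plug and for partial tearing out of the pharynx, and inspect vulvas for extrusion. Retained late-stage embryos would argue against immediate death. Confirmed cases should be reported as a defective fourth molt in liquid.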